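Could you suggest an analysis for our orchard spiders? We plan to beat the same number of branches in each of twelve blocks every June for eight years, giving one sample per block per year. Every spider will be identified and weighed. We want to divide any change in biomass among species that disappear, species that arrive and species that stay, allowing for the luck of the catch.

The customary correction pools two years, reshuffles individuals while preserving each year's total, and subtracts the result. This understates decline. If every species shrank in number by a quarter, the shuffled catches would show that entire drop too.

Build the baseline within each sample instead. For N spiders, draw k from a Poisson distribution with mean N/2, put k random individuals in one half and the rest in the other, and redraw if either is empty. Between halves, total the biomass of species found only in the first as a loss, that of species found only in the second as a gain, and assign the remaining change to shared species. Make this the zero-year point of your trend, and compare years with those same halves, reporting biomass per half-sample.

Whether halves match real replicates is not established for beating, so collect duplicate samples in several blocks this June. Pool each pair and split it repeatedly. Use halves if the real losses and gains fall within the splits' range, and adopt true replicates if they are consistently larger.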